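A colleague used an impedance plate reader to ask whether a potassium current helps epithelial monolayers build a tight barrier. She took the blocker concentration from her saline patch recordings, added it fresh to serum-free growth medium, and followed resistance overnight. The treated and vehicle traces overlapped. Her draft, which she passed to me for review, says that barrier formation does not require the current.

Reusing the saline dose is customary, but it assumes potency survives in medium, where much can vanish within minutes even without serum. Whether her drug is affected needs testing. She should incubate a range of doses in her medium for 15 minutes and overnight with cells, then apply them to voltage-clamped cells expressing the channel. Against drug-free medium, percent block is 100 × (1 − drug current / control current). If block has faded, she should repeat the experiment up to a dose that stays strongly effective, with specificity controls. Until block is verified, her traces are inconclusive.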